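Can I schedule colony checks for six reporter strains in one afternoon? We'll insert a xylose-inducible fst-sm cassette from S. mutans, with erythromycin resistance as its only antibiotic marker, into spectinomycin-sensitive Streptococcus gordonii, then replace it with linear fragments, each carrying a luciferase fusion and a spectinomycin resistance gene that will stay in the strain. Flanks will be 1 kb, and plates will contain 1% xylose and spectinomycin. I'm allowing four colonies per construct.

Workloads can explode when a conditional killing system changes hosts, since it may stop killing and let parental cells swamp the plate. With this cassette, XylR(A7T) selects about a thousandfold in S. gordonii and XylR(A7S) scarcely at all, despite their matching in S. mutans.

Your xylose may indeed do nothing. For that to affect the schedule, though, it would have to be the only thing removing unedited cells. Your incoming DNA brings its own resistance, so spectinomycin removes the parents whichever repressor you have.

Treat this as an ordinary antibiotic-selected replacement. Four colonies for each of six constructs makes 24 to check, which fits an afternoon. Run the customary no-DNA plate, check the junctions by PCR, and send one correct clone of each for sequencing.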